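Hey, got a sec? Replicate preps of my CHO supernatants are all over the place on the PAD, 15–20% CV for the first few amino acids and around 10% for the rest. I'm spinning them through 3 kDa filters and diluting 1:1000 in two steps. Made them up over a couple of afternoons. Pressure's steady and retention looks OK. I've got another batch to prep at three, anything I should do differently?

Yes, rinse the filters first. Their glycerol preservative elutes early and responds on the PAD, while the 10% scatter everywhere is probably dilution error.

- Spin water through each filter two or three times, then discard the first bit of sample filtrate.
- Dilute 50 µL to 1 mL, then 20 µL to 1 mL, vortexing each step. Add norleucine beforehand to correct for volume errors.
- Prep in one sitting, keep everything cold and use rinsed polypropylene vials. Unwashed glass can add a peak under arginine that grows as vials wait, which matters at your dilution.

Include water blanks through rinsed and unrinsed filters, and inject one sample five times. If those injections scatter too, check the autosampler and electrode. If only peaks near glucose stay erratic, adjust the gradient to resolve it.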